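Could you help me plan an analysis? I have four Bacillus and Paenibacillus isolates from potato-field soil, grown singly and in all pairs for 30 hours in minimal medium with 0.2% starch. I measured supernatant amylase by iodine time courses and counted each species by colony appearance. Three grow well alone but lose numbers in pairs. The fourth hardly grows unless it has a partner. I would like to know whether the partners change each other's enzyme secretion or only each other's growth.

You first need an activity-versus-density curve for each isolate. Amylase can plateau, so scaling per-cell output could falsely suggest stimulation of your declining strains and severe repression of the fourth.

1. Extract rates and verify that they add in blended supernatants after correcting for dilution. Enzyme synergy or destruction rules out this plan.

2. Grow all four separately to densities spanning their solo and paired counts, always with 0.2% starch for 30 hours.

3. Boost the fourth with graded partner spent medium, beginning around 1:40 to 1:10. Ultrafilter it (30 kDa for amylases above 50 kDa), confirm that it is inactive, and check that all donors yield one curve.

4. Fit V(n) = un/(K + n), where n is density, u is maximum activity and K is the half-saturation density. Test proportionality too, because saturation is documented in few systems.

5. Sum the curves at paired densities for P and solo densities for S. Check S against the summed monoculture measurements, keeping that sum as a benchmark.

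6. Report P − S for growth and observed activity minus P for apparent secretion change, with propagated errors. Interpret the fourth isolate's pairs cautiously, since calibration error also enters that remainder.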